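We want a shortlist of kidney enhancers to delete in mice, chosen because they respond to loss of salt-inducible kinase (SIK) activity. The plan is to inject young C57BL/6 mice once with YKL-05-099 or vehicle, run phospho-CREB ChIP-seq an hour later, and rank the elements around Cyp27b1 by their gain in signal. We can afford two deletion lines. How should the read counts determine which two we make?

Rank the enhancers by CRTC2 recruitment after SK-124, with serum measurements showing that parathyroid hormone (PTH) stayed flat. The reason follows from how the signal is made.

1. An enhancer's response is R = normalized read density after treatment ÷ normalized read density after matched vehicle. This ratio includes everything the drug does in the animal.
2. Inhibiting SIKs frees the coactivator CRTC2, raising its R.
3. PTH activates protein kinase A, which inhibits SIKs and also phosphorylates CREB. It therefore raises R for both CRTC2 and phospho-CREB.
4. YKL-05-099 raises serum PTH within about an hour, so both routes are open when you harvest. SK-124 recruits CRTC2 without raising PTH or phospho-CREB.
5. Assume that the extra PTH causes YKL-05-099's severalfold phospho-CREB gain. This step is likely but unproven, since the drugs also differ in selectivity, dose and vehicle. Your proposed ranking would then select for a hormone response, and you could spend both lines on the wrong question.

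To get the ranking you need, give one intraperitoneal dose of SK-124 at 40 mg/kg in 15% hydroxypropyl-β-cyclodextrin. Alongside it, run YKL-05-099 at 30 mg/kg in PBS with 25 mM HCl, PTH itself, and each vehicle.

Results differ between labs, so assay PTH at 0.5, 1 and 3 hours and at harvest against time-matched vehicle. A rise with vehicle calls for different formulation or handling, and a drug-only rise calls for hormone blockade or another inhibitor. Also measure FGF23, which both drugs raise and which suppresses Cyp27b1.

Collect chromatin 30 minutes after PTH and one hour after the inhibitors, with separate inhibitor and vehicle groups for mRNA at three hours. Immunoprecipitate CRTC2 and phospho-CREB, calculate R, and inspect raw counts, because a nearly empty baseline can push a weak element to the top.

Delete the two enhancers with the strongest well-supported CRTC2 gain that is shared by both drugs and present without a PTH rise.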